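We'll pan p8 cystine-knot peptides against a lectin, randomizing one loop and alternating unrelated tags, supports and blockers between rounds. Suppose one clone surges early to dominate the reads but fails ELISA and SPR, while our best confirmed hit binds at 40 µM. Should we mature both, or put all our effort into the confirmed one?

Most people would suspect a tag or support binder, but your alternation denies those a consistent advantage. I'm more concerned that you would be deciding among uniformly faint responders by whether they register at all. Below a test's threshold, real activity gives the same answer as none. In the fly gut, the standard Notch reporter marks strongly signalling cells and leaves stem cells dark, though they signal weakly too.

Your dominant clone may be like those stem cells. Many peptide copies per phage probably let panning enrich what neither assay detects, so you might wrongly dismiss it as a fast grower.

Advance both, since such a clone can outperform the confirmed hit after maturation. Growth remains a possible explanation, so try competing its phage with the confirmed peptide, and run two rounds of selection on its single-position NNK variants, sparing the cysteines. Drop it if recovery and preferences are unchanged without lectin. If it passes, hold the original loop constant and fully randomize each untouched loop on p8. Save monovalent p3 for the improved descendants.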